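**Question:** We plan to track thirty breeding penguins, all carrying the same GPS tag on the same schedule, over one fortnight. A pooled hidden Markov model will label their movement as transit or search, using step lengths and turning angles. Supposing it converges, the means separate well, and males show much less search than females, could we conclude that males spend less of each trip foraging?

**Best answer:** Most people would ask about unequal sampling rates, but your tags and schedules match. I'd ask about the number of categories, which you chose in advance. When a model lacks a component, the remaining ones stretch to cover it, often with an excellent fit. Neutron scattering from oil and water mixed with sugar surfactants can be fitted nicely while overstating the area of interface, probably because the model omits a layer formed by the sugar groups.

Your missing component could be loose searching around prey patches. In seals, two-state models assign some of this to transit, by amounts that vary widely among individuals. For penguins that is only a suspicion, but males that search more broadly could appear to forage less.

Before interpreting the budgets, fit a second pooled model with focused search, broad search and transit, using about 25 sets of starting values. Map both sets of labels, and keep the third state if it takes over winding stretches and confines transit to fast, directed travel. Then total both kinds of search for each bird. Report a sex difference in putative foraging only if it survives that comparison.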